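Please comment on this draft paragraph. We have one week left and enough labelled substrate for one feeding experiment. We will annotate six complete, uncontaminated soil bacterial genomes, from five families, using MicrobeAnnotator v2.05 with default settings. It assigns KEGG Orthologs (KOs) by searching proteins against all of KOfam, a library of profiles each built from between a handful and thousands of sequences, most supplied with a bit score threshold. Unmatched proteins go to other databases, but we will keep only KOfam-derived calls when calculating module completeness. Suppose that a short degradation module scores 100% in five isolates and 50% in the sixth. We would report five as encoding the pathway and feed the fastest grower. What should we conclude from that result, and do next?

The draft treats every KOfam-derived call as a match that passed a meaningful cutoff. Yet only most profiles have a threshold, and the search uses all of them. Profiles built from very few sequences are generally the ones lacking thresholds, and specialised degradation enzymes could easily be among them.

What happens to those profiles depends on the software. If it discards their hits, the five positives must rest on thresholded calls and are reasonably credible. If it treats a missing threshold as no barrier, a weak match to an unrelated hydrolase or dehydrogenase could receive the KO. Permissive handling by this version is a risk, not something established here, but in a short module one such call could turn 50% into 100%.

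The existing safeguards do not exclude this. Complete, clean genomes remove missing sequence and foreign DNA as explanations, but cannot prevent misannotation. Dropping the other databases does not help, because the error would arise within KOfam. Agreement among five isolates is also weak reassurance, since a permissive profile recognising a common fold would produce exactly that pattern across families. The sixth isolate shows only that the module is not awarded universally, and it could have a divergent enzyme.

A widespread pathway remains plausible, and is the better explanation if every step passed a real threshold. The percentages cannot show whether that happened. Growth rate adds no evidence unless it was measured on this substrate, so the only labelled experiment could be spent on an organism unable to use it.

The result therefore identifies five candidates, and the statement that they encode the pathway should wait. On the first day, trace each module call to its raw score, alignment coverage and profile threshold, treating calls without a threshold as unresolved unless the protein convincingly matches a characterised enzyme along its length. Then feed the fastest grower with every step supported. If none qualifies, use a short depletion test with unlabelled substrate to choose the isolate, and keep the label unspent if none consumes it.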